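Whatever glows or absorbs at the wavelength you are watching becomes part of your result, and it need not hold still.

Neuroscientists may be meeting this problem when they image brain slices under a lamp with Archon1, a voltage sensor known for resisting bleaching. The recordings can fade surprisingly quickly. Lamps excite the sensor weakly, so the decline possibly belongs to the surrounding tissue's natural glow.

Materials scientists track the setting of silk and tissue matrix gels by a gain in fluorescence. Yet the reagents that start the process also dim the matrix, perhaps through oxidative damage, concealing part of the gain. In neither field can a baseline taken at the outset describe what follows.

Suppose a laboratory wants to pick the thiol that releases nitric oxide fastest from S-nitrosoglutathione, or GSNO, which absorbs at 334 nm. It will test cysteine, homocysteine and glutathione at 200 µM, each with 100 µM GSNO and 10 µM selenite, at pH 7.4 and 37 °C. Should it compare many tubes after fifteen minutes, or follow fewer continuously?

A single late reading again presumes a steady background, and any movement in that background will be booked as movement of the target. GSNO takes the place of the sensor or the crosslinks, while secondary products provide the drift. These add colour, so a quick reaction can look sluggish and the best thiol could be passed over.

With cysteine, GSNO is exhausted in about five minutes. Absorbance then climbs back and settles, which can suggest a reaction stuck halfway. Subtracting a 500 nm reference leaves the problem in place, and a blank without GSNO may not form the same products.

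The laboratory should therefore follow each mixture, taking a spectrum every 30 seconds for about 30 minutes. It should rank the thiols by half-times fitted only to the falling part of A334 − A500. How far each reaction went should be judged from the lowest point, a lower bound wherever there is a rebound, and from whether GSNO's peak has disappeared.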